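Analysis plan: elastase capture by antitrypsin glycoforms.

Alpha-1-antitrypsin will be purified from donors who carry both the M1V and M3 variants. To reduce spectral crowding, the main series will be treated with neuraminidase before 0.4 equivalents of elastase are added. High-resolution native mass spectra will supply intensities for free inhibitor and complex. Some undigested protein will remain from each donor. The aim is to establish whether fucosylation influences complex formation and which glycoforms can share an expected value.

Each intensity pair arises from glycoforms competing for scarce elastase in whatever state they reach the tube. The main series therefore describes desialylated protein. In M1V, core fucose favors complex formation only while sialic acid is present, apparently by repositioning the outer arms, although that mechanism is inferred. Analyzing digests alone would wrongly dismiss fucose, while importing untreated references would overstate it.

We will therefore assay undigested protein alongside each digest at the same dose, wherever its peaks can be resolved, in at least three independent experiments. After confirming complete desialylation, we will pair peaks differing only by one fucose (146 Da). M3, which is 14 Da lighter, will be analyzed separately because it lacks the effect even when sialylated.

For each variant and treatment, we will report F = (complex/free, monofucosylated)/(complex/free, non-fucosylated). A pair will share a reference if F and its confidence interval fall within a tolerance around one, fixed beforehand from assay repeatability. We anticipate separate references only for sialylated M1V. Conclusions about circulating protein will rest on undigested samples.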